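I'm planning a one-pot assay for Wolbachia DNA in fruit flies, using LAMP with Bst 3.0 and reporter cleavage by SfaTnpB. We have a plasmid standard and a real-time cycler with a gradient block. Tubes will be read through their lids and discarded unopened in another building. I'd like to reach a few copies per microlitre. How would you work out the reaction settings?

Carry-over is everyone's first fear with LAMP, but leaving tubes closed removes its main route. What catches my eye is that you must find a single setting for two catalysts with different preferences. When the downstream one provides gain of its own, the upstream one can afford to run slowly, and maximising its output may sacrifice the signal.

In your tubes that gain comes from each SfaTnpB cutting many reporters. If you picked the fastest amplification curve, you would probably land at 54–65 °C, where this pair makes amplicon but gives no reporter signal. Nobody yet knows whether heat or the amplicon itself is to blame. Flies with Wolbachia would appear free of it.

Expect the best temperature to be cooler than ordinary LAMP, and well under the 55 °C that the nuclease withstands alone. Set your block for 42–54 °C at two-degree intervals, the bottom two being exploratory, and use the full mix with 1,000 plasmid copies beside no-template tubes. Follow only the reporter, which can be bright when a gel shows nothing.

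Primers and polymerase can also hinder cleavage, so try each, and both together, against a constant amount of heat-inactivated amplicon. If they do, start with threefold less primer and 30% less polymerase and other LAMP reagents. Repeat the cool end with serial dilutions, where about 48 °C for 40 minutes is the likely winner, then validate against qPCR using fly extracts and related bacteria.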